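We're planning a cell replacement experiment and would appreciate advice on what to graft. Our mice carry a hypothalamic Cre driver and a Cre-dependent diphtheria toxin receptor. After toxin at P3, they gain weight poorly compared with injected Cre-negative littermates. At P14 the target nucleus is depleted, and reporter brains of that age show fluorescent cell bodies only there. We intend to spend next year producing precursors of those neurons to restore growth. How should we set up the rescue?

Establish which cells need replacing before you commit the year. If the toxin also removed, say, brainstem neurons involved in feeding, a perfect hypothalamic graft could fail. Your P14 map leaves that open, because cells can stay recombined while their fluorescence fades, and low receptor levels are lethal.

Above all, survey reporter animals at P3 and put even barely visible populations on the candidate list. Then examine dosed pups for cell death and microglial clusters every day until P14. Unintended killing can surge most of a week after injection and quickly subside, although evidence for that schedule is slim and your line may differ.

Count survivors in matched, fixed-width strips through each region, calculating 100 × ablated count / injected Cre-negative count. Pick your specificity controls from cells that lacked label at P3.

Next, target the receptor locally to the hypothalamic neurons without this driver, and separately to any additional depleted population, keeping the dosing age unchanged. Begin producing precursors if the hypothalamic lesion reproduces the poor growth and the other lesion does not. Otherwise, reconsider the graft.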